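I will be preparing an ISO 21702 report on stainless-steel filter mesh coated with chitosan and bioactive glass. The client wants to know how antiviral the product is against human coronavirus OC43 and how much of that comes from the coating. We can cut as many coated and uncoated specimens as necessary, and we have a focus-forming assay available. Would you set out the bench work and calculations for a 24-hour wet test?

Uncoated stainless-steel filter lowers recoverable OC43 by about 4.5 log in 24 wet hours, whereas natural decay on plastic is under 1 log. The steel likely inactivates the virus. The standard calculation shows only improvement over that steel, so it can give zero or a negative value for a product that leaves hundreds of times less virus than plastic. Your client's questions need both surfaces as references.

1. Prepare three coated and three bare specimens measuring 5 × 5 cm, together with three sterile plastic Petri dishes. Cut three more bare specimens for the starting value.
2. Apply 400 µL of virus at 10⁸ focus-forming units/mL to each, and cover with 4 × 4 cm film.
3. Recover the extra bare specimens at once. Hold everything else for 24 hours at 25 °C and over 90% humidity, then recover and titrate.
4. Express each group as a mean log₁₀ titre per cm². Subtract plastic from the starting value for natural decay, and bare from plastic for the mesh's effect.
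5. Subtract coated from bare for the standard reduction. Subtract coated from plastic for the whole product's reduction, identifying this as a departure from ISO 21702. It does not isolate the coating, since coated mesh can beat plastic and still trail steel.

If bare stays near plastic and well above the detection limit, the standard figure is enough. If it falls far below, consider a drying test. Leave 75 µL of the same stock on 2.5 × 2.5 cm squares in a safety cabinet for 3 hours at room temperature, and recover with four 500 µL washes of medium. Steel may be inactive while drying; include plastic and confirm that they agree. This type of coating beats steel by about 2 log under that exposure, which does not demonstrate a wet benefit.

Report both references wherever they diverge, and attribute a benefit to the coating only under conditions where it outperforms bare mesh.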